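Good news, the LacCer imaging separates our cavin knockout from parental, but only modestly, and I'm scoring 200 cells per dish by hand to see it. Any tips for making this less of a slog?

I'd automate the scoring and count fewer cells. Your replicate is the independent experiment, so about 50 cells per dish on four or five separate days is usually more convincing than 200 on fewer. Subsample your existing scores to check that 50 holds up.

Use Cellpose to outline cells and CellProfiler to measure them, adding Hoechst and a far-red lysosome marker if you can. Pick one number that captures what you see by eye, such as the fraction of each cell's LacCer signal inside lysosomes. Draw that mask from the marker channel, subtract background and keep the settings fixed. Validate against a few hand-scored dishes, then batch the rest, choosing fields without looking at the LacCer. If you're scoring a pattern that resists measurement, your existing calls can train a classifier in CellProfiler Analyst.

It's also worth one experiment to make the difference bigger. Cells lacking caveolae can accumulate glycosphingolipid in lysosomes after hours of excess, so a brief pulse may undersell your phenotype. If that's what you use, compare it with 5 µM BODIPY-LacCer on defatted BSA, left on at 37 °C for three hours, then chased without probe for one hour. This may not hold in your line, so check that the gap widens before switching, and try 1 µM or overnight loading if needed. Strip the surface label with several cold washes in 5% defatted BSA before imaging, and match confluence between lines.

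If the knockout then retains more total label, flow cytometry could replace most of the counting. Collect 10,000 live singlets per sample, include unlabeled cells of each line and compare medians. Record red emission off the 488 nm laser too, because BODIPY shifts red as it concentrates. Flow won't detect pure redistribution, so stay with imaging if the totals match.

For any hand scoring that remains, shuffle the filenames and use a Fiji macro that logs one keystroke per cell, which is faster and keeps you blinded.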